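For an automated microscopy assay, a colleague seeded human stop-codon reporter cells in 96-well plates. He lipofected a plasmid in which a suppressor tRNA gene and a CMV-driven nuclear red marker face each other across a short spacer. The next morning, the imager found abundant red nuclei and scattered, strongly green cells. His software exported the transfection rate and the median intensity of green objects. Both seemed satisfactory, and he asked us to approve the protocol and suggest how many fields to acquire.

The export omits the number most likely to have suffered, which is the share of all live cells that are green. Placing a highly active Pol II marker beside a Pol III gene can make cells with tRNA activity several times scarcer while sparing both of his quality checks. This arises in the cells, so it affects a microscope just as it does a cytometer. A tandem layout is unlikely to do better than his convergent one.

First, and most usefully, he should split the construct so that the red marker arrives on a different plasmid. The tRNA backbone should be free of other Pol II cassettes, such as SV40-driven neomycin resistance. If the assay demands one vector, he should test a less active promoter in place of CMV.

Second, he should prepare a trial plate with five conditions: tRNA alone, the present construct, the split pair, marker alone, and the present construct with its marker promoter disabled. Copy numbers should be equal, with total DNA topped up using promoterless plasmid. Marker-only wells set the green threshold, and the disabled construct reveals whether extra length alone matters.

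Third, he should image at about 12 hours and again at the assay endpoint, because an early look can understate the loss. He should count every live cell using an independent nuclear stain and a viability dye, then export percent green and green intensity as separate columns.

Finally, he should divide the green cells wanted by the product of the positive fraction and the fraction retained through washing and segmentation. For 400 green cells at 1% positive and 80% retention, he needs fields covering 50,000 cells, probably across several wells. Pending that plate, a reasonable allowance for the combined construct is a tenth of the tRNA-only rate.

Little is known about other cell lines, wider spacing or times beyond a day. His own wells must establish the real penalty and whether splitting the construct removes it.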